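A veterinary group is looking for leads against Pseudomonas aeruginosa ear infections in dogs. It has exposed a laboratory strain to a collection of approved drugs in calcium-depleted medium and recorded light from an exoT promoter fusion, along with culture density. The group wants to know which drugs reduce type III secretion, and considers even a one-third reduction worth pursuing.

Let i be the fraction of secretion blocked. Export of a regulatory protein couples secretion to transcription, so light per cell is L = L₀f(i), where f describes the feedback and need not be linear.

Wherever f(i) ≈ 1, treated and untreated cells glow alike, and no cutoff separates them. In Yersinia, limited evidence suggests that 30–50% inhibition lies in this flat region, with expression falling from roughly 70%. Pseudomonas needs its own curve, obtained by titrating known inhibitors, including a partial one, against secreted protein on gels.

Now consider an exported effector–β-lactamase fusion. At equal cell density and within the linear range, supernatant incubated with nitrocefin gives absorbance A = B + k(1 − i). A secretion-null mutant supplies the background B, and vehicle supplies B + k. Therefore:

i = 1 − (A − A_null)/(A_vehicle − A_null).

This signal responds without any feedback. Unless calibration shows that light follows partial inhibition, measure A for every drug, because testing only dim wells preserves the original misses. Keep reproducible decreases beyond replicate noise, exclude toxicity and enzyme inhibition, and verify with native proteins.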